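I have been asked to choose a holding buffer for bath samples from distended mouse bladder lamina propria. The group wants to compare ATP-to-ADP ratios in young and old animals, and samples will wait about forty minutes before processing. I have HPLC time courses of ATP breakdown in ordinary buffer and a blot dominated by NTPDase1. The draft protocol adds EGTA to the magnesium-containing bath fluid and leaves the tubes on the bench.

The age comparison only works if neither nucleotide changes during the wait. NTPDase1's properties suggest that EGTA would slow things a little, but I have a mixture. With calcium chelated and magnesium left behind, it can consume ATP faster and stop consuming ADP. Both changes would lower our ratio. Other labs' findings vary, so I need to measure each step here.

First, I will collect enzymes in normal buffer and remove the tissue, so that changing ions cannot alter release. For each condition, I will concentrate about 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and make up to 200 µl. Controls get identical washes, since spinning can cost activity.

My conditions will be 1.8 mM Ca²⁺ with 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA without either ion. EGTA plus 5 mM EDTA is my negative control.

Most importantly, every condition gets two reactions at 37°C, one with 2 µM etheno-ATP and one with 2 µM etheno-ADP. I will sample every two minutes for ten minutes, then at 20, 40 and 60 minutes, into cold pH 4 buffer. After fluorescence HPLC, I will calculate 100 × each species / total etheno-purines and compare full curves with matched controls and enzyme-free substrate.

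If ADP rises, ATP loss will tell me whether production increased, and the ADP-only tube will tell me whether removal failed. AMP appearing from ATP cannot reassure me, since ENPPs can skip ADP. If AMP comes only from ATP, I will try an ENPP inhibitor. EGTA also binds trace metals, so I will include calcium add-back and calcium omission without chelator.

For now, I will recommend immediate cold acid quenching. I will approve a holding buffer only once both substrates stay stable in it for the full wait.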